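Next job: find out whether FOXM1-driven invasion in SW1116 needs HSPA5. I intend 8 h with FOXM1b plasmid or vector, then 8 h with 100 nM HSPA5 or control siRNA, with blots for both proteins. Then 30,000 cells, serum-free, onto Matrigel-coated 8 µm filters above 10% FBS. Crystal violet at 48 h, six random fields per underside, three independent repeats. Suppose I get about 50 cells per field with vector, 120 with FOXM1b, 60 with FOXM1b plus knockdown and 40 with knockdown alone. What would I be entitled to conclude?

Let's put the four numbers side by side. With HSPA5 present, FOXM1b takes us from 50 to 120, a gain of 70 cells or 2.4-fold. After knockdown it takes us from 40 to 60, a gain of 20 or 1.5-fold. The effect shrinks on either scale. Now imagine the blots look right and our conclusion is still wrong. Where could that happen?

One place is the 48 h in the chamber, since our count reflects growth and survival as well as invasion. FOXM1 promotes proliferation, and HSPA5 supports survival. But growth alone would need about 1.3 extra doublings to give 2.4-fold, which is a lot for a slow-growing line seeded without serum. General sickness also fits poorly, because knockdown costs only 20% in vector cells but 50% in FOXM1b cells. We would need killing that selectively hits the overexpressing cells. That is possible, and parallel viable counts would measure it, but it is not the likeliest explanation.

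The other place is the siRNA. At 100 nM it can repress unintended transcripts, which a control sequence and an HSPA5 blot won't reveal. To overturn our reading, though, an off-target effect would have to remove most of the FOXM1b gain while largely sparing basal invasion and leaving FOXM1b expression intact on the blot. HSPA5 loss is the simpler explanation, and a second sequence or a resistant rescue construct would make the attribution firm.

Provided the blots confirm knockdown with FOXM1b still elevated, we can conclude that FOXM1b increases Matrigel invasion by SW1116 and that much of the increase depends on HSPA5, roughly 70% of the added cells in these counts. The remainder could reflect residual HSPA5 or another route. We haven't shown an absolute requirement, direct regulation of HSPA5 by FOXM1, or an effect on metastasis.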